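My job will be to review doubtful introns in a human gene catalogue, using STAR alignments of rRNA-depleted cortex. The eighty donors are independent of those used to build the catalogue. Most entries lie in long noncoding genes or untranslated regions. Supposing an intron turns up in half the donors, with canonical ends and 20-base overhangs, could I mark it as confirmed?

Reusing the original evidence would be the standard worry, but these donors are new.

The reference and the way of matching to it aren't new, however. If a procedure prefers joining two similar stretches to accepting a mismatch in one, fresh data will reproduce its mistake.

Noncoding regions often contain repeats, and these libraries sample them heavily. I could end up endorsing an old alignment error because I had made it forty more times.

So I can't confirm it on that basis. STAR and HISAT2 both generate false introns between nearby repeat copies, and some such introns are already annotated. I'll run EASTR on the catalogue itself as well as each donor's alignments, testing flank similarity and genomic copy number before tallying support. Flagged entries should also score poorly in SpliceAI, and I'll label them probable artifacts. The others can be recorded as supported, though still unproven by experiment.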